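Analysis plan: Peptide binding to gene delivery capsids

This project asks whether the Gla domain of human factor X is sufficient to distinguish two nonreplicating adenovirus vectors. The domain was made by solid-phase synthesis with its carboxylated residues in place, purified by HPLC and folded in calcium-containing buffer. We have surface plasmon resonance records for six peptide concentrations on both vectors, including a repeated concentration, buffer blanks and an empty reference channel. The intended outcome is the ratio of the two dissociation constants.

The existing records will be analyzed directly, without further reagent treatment.

We considered whether residual protease could bias the ratio. That concern applies to factor X isolated from plasma, where traces of factor Xa can interfere with certain adenovirus types and make a comparison unequal despite a common stock. The remedy in that setting is 125 µM GGACK for 30 minutes on ice, followed by dialysis. Our analyte was chemically synthesized and has no protease domain, so it provides no source of Xa.

Reference and blank signals will be subtracted from each trace. Each vector's concentration series will then be fitted globally to a 1:1 model, with KD obtained by dividing the dissociation rate constant by the association rate constant. We will report the ratio only if both series fit and the repeated injections agree. Poor fits will prompt checks for peptide aggregation and mass transport limitation.

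Conclusions will apply to the isolated human domain. Assigning any difference to hexon will require hexon-specific controls.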